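When does a previous meal stop mattering? In heme-depleted broth, some strains of the bacterium Haemophilus influenzae yield erratic RNA if their starter culture held little of that nutrient, but usable RNA if it held more. Stored heme probably explains the difference. Changing an organism's surroundings does not reset its condition.

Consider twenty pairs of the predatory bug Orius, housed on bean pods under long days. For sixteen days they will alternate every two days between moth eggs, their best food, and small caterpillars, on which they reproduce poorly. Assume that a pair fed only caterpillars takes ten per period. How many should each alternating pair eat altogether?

The baseline belongs to animals with a different nutritional past, and nutrition carries across a transfer. The egg days correspond to the starter culture, and the caterpillar days to the depleted broth. Here ample provisioning causes the error: four periods at ten each gives forty, but assumes chronic hunger.

Between rich meals, Orius eats only about a third of its baseline number of poor prey, apparently living on reserves. The working estimate is therefore 4 × 10 × 0.3, or twelve caterpillars, against eighty on caterpillars alone. Any prey-borne dose probably shrinks similarly. Confirm the factor over several cycles by offering a surplus and counting survivors at each change, with predator-free dishes to measure background losses.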